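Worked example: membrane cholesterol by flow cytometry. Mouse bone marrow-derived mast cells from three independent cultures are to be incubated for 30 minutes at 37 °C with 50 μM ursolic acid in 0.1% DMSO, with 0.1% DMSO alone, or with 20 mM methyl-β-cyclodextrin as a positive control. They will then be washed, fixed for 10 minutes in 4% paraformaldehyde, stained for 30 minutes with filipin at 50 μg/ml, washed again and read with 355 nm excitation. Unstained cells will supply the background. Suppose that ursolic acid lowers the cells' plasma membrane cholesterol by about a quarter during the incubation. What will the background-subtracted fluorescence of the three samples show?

Filipin binds unesterified cholesterol, so its signal should fall as cholesterol leaves the cells. DMSO can disturb membranes, but that generally takes concentrations of several percent. At 0.1% for 30 minutes its effect should be negligible, and it is present equally in the treated and vehicle samples, so it should not obscure the difference.

Filipin also enters fixed cells, and the cytometer adds internal staining to surface staining. This would hide the loss if most of the signal were internal, or if the cholesterol simply moved inward and stayed unesterified. However, the plasma membrane usually holds most of a cell's free cholesterol, and nothing here points to such redistribution. If it supplies roughly 60 to 80% of the signal, losing a quarter gives a fall of about 15 to 20%, which flow cytometry can resolve.

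I expect the DMSO sample to be brightest and the ursolic acid sample to be modestly dimmer, at roughly 80 to 85% of the vehicle value. Methyl-β-cyclodextrin at 20 mM should give the lowest signal, plausibly half of the vehicle value or less. Gate on intact cells, since that dose can damage some of them.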